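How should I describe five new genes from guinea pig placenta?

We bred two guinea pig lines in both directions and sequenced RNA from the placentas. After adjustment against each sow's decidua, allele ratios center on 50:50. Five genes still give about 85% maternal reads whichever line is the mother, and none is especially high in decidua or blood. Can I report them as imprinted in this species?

Best answer: Not yet. The sow's cells that touch invading trophoblast express specialized genes. They are scarce in your decidual reference but cling to the placenta, so the adjustment can fix most genes and miss theirs. If they supply 70% of a biallelic gene's transcripts, you get 85% maternal reads in both crosses.

Locate the transcripts by in situ hybridization, then measure alleles in cultured trophoblast or cells of verified fetal genotype. Trophoblast staining alone is insufficient, because both sides may express the gene. Meanwhile, report maternally biased tissue expression, with trophoblast allelic usage unresolved.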